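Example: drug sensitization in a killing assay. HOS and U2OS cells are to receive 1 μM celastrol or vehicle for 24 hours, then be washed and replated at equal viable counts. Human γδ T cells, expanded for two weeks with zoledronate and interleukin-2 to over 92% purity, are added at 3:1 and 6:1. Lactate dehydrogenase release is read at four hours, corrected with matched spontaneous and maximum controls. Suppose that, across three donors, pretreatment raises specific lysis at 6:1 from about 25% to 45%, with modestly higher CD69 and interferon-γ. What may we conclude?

The two cell populations have different histories. The tumour cells spend 24 hours in celastrol, then are washed, counted and replated. The T cells arrive afterwards and encounter only the drug that those targets carry over. Celastrol is lipophilic and binds protein thiols, so some will remain in the cells and a little may leak out during the four hours. However, washing and dilution into fresh medium should leave roughly tens of nanomolar or less. To explain the result, that residue would have to nearly double killing, whereas celastrol's inhibition of NF-κB signalling would tend to suppress T cells. The higher CD69 and interferon-γ argue against substantial suppression. Drug-induced T cell death could add lactate dehydrogenase, but is also unlikely at such a brief, low exposure.

The targets, meanwhile, have experienced real stress, and some counted as viable may be about to die. Their matched spontaneous control undergoes the same replating and four-hour wait, so drug-only leakage is subtracted, while the matched maximum corrects for altered enzyme content per cell. A false 20-point gain would require a large failure of those corrections, which is unlikely unless spontaneous release approaches the maximum. Stressed cells that die more readily only when attacked are displaying sensitization itself. Changes in surface proteins and death signalling built up over a day should also largely persist through a wash and a short assay.

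The supported conclusion is that celastrol pretreatment makes the surviving osteosarcoma cells more susceptible to killing by expanded γδ T cells in vitro, by about 20 percentage points, or 1.8-fold, at 6:1. The modest rise in activation markers is consistent with better stimulation by the treated targets. The experiment does not separate improved recognition from a lower threshold for death, or establish selectivity for tumour cells. Blocking the γδ receptor, NKG2D, TRAIL and Fas ligand would be the next step towards a mechanism.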